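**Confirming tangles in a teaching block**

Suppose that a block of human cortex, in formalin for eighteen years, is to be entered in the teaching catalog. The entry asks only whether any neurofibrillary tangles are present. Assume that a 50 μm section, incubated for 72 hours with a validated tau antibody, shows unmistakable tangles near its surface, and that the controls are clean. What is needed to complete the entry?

1. Check what the answer depends on. Some antibodies label long-fixed human brain faintly or only superficially after one incubation. That matters when structures must be counted through the section or when a weak stain might be called negative. In those cases, another section gets one or two more 72-hour rounds of fresh primary, at normal dilution, before the secondary. This entry requires only one convincing tangle.

2. Confirm the shape and location of the labeled structures. Fibrillar inclusions within neuronal cell bodies distinguish tangles from debris lying on the cut face.

3. Photograph them and the no-primary control with the same settings. Aged brain contains autofluorescent pigment, and the paired images document that the signal depends on the antibody.

4. Leave the remaining sections in storage. Deeper labeling might reveal more tangles, but it cannot change a yes, and every added round would use three days and more antibody.

5. Attach the images and catalog the block as containing tangles on the strength of the existing stain.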